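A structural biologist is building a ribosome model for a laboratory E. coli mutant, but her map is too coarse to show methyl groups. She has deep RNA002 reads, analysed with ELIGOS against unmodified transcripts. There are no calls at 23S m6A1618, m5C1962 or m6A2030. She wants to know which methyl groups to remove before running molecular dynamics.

A call requires excess basecalling errors, which depend on both the modification and its surroundings. Ignoring false positives,

P(call) = P(modified) × P(detected at this site, if modified).

When the last factor approaches zero, silence reveals nothing. That normally holds for A1618 and C1962, so retain their methyl groups as stated assumptions. A2030 is normally detected, so silence there suggests reduced RlmJ methylation. Remove that group once a site-specific assay confirms loss. Because findings vary between laboratories, check each site's detectability in identically processed parental RNA first.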